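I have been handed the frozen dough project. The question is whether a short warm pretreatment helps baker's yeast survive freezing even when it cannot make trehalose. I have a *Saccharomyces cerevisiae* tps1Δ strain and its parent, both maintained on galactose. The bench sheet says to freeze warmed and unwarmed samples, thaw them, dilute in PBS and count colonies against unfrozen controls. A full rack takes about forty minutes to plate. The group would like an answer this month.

Those forty minutes in PBS bother me. *Candida albicans* tps1Δ cells can die in that buffer in half the time, apparently from hypoosmotic shock. I don't know whether baker's yeast does the same, but thawed cells with damaged membranes seem plausible candidates.

Would the unfrozen control take care of it? What I would calculate is real freezing survival × d(thawed) / d(unfrozen), where d is the share that lives through dilution. I have no grounds for assuming those shares are equal. If warming merely helped thawed cells tolerate PBS, I would wrongly announce freeze protection without trehalose, and I could get that answer every time.

I will start by checking that both strains are prototrophs with the same markers. I particularly want to avoid ura3, given that trehalose comes from UDP-glucose.

Then comes the deciding test. I will put each strain, warmed and unwarmed, frozen and unfrozen, into PBS, fresh galactose medium and 1 M sorbitol. After forty minutes I will plate on galactose agar and divide every count by its medium counterpart. Any shortfall that follows strain or treatment rules that diluent out.

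My default for the main experiment will be sterile 1 M sorbitol, including washes and parent samples, unless recovery in it is poor. Starting at 10⁷ cells/ml, I need four transfers of 100 µl into 900 µl to get around 100 colonies from a 100 µl spread. I will work in small batches and also plate the earlier tubes from thawed samples.

I must set the freezing severity for each strain too. The mutant may need fewer cycles to leave room for survival to move either way, and its warmed and unwarmed samples must get identical treatment.

Finally, I will measure trehalose before and after the challenge, since a single early sample could miss a change. Any old PBS counts stay provisional until I have my own recovery figures.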